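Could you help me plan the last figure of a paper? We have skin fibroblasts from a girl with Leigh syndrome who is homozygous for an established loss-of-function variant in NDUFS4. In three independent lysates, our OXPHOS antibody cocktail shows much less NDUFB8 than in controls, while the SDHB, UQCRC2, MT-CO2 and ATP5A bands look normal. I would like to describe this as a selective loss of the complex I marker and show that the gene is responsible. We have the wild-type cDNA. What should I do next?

Go straight to complementation, using your existing cocktail as the readout. Your interpretation of the blot is reasonable, and rescue will connect it to the gene.

This band pattern needs more suspicion when the candidate gene affects the mitoribosome. Such a defect threatens every complex with mtDNA-encoded subunits, and MT-CO2 can remain normal in fibroblasts that are deficient in complex IV. COX4 and enzyme activity must then be checked before that complex is called spared. NDUFS4, however, encodes a subunit of complex I itself and has no role in mitochondrial translation. Selective loss of NDUFB8 is what the genotype predicts, so you have no special reason to search for a concealed complex IV defect.

1. Transduce patient and control fibroblasts with either wild-type NDUFS4 or a control vector. Keep passage number and confluence similar across the four groups.
2. Confirm expression with an NDUFS4 antibody, so that poor transduction cannot be mistaken for failed rescue.
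3. Run the cocktail on at least three independent harvests. Keep signals within the linear range and normalize to total protein.
4. Divide the patient's NDUFB8 signal by the control signal separately for each vector. The ratio should move toward 1 with the cDNA and stay low with the control vector.
5. Add the usual functional evidence by measuring respiratory chain enzyme activities relative to citrate synthase, with rotenone-sensitive complex I activity as the rescue endpoint. If you also measure oxygen consumption, include an uncoupler, because basal respiration may understate recovery.

In the legend, say that NDUFB8 is reduced and the other cocktail markers are preserved, consistent with isolated complex I deficiency in these fibroblasts. Reproducible improvement that occurs only with the cDNA supports NDUFS4 as the cause, even if the correction is incomplete.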